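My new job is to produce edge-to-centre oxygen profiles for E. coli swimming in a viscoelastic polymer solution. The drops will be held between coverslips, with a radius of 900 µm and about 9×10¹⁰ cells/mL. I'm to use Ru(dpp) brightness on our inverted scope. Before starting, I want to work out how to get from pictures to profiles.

These drops will develop oxygen-starved cores of nonswimming cells, although swirls can keep them moving. I should expect dimming there, presumably from settled cells scattering light, which would bend my profiles falsely upward. So I'll trace the dense patch in each bright-field frame without requiring stillness. Any number from inside must wait until sealed, oxygen-free dye in this polymer reads zero both cell-free and with a core-like load of settled cells. I'll plot converted values across the motile shell and shade the remainder as inferred anoxic.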